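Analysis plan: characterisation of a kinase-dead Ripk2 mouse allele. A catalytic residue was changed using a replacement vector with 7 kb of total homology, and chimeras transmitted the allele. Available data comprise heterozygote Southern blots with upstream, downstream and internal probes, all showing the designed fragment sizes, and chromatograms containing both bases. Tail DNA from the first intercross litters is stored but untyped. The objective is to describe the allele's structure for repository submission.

The primary test will be whether normal sequence disappears in homozygotes. Heterozygote blots cannot establish this, because the untargeted chromosome conceals any normal copy retained in a tandem duplication larger than the probed fragments.

We will identify homozygotes by digital PCR as pups with two mutant copies. Band patterns will not define genotype, since a duplication homozygote would resemble a heterozygote and could falsely suggest lethality. We will then blot and sequence their DNA.

If the normal band and base are absent, we will record replacement. If they persist, we will calculate total copies as 2 × (locus/reference in the pup) ÷ (locus/reference in wild type), expecting four for a homozygous duplication, and sequence the genome. Doubled depth with about half the reads mutant would support duplication, with depth boundaries and junction reads defining its span and orientation. Pulsed-field mapping and assays of both gene products would follow.

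No dependable rate is available for this event, so the submission will say "consistent with correct targeting" until testing is complete.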